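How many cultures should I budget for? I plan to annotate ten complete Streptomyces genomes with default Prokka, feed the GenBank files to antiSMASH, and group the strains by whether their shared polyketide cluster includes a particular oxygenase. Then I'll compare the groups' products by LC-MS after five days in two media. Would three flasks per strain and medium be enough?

Best answer: Three is a reasonable pilot, but your groups will be defined by what an automated pipeline agrees to report. Wherever software applies a rigid exclusion, it misses the same unusual cases every time, and replication downstream can't average that away. Surveys of algal oil droplets have this trouble: insisting that proteins be enriched over control fractions can throw out a real, abundant coat protein.

The exclusion that matters for you is that Prokka predicts RNAs first, then drops any coding sequence overlapping one. A questionable tRNA on the other strand can erase a whole oxygenase from the file, and antiSMASH accepts the file as given. Carriers would land in your "absent" group, and close relatives could be misplaced together. You might conclude that the gene makes no difference to the products. I can't tell you how common this is, but it is cheap to avoid.

Before booking the instrument, run antiSMASH on the ten unannotated assemblies with `--genefinding-tool prodigal`. Use FASTA, because adding the flag to an annotated input restores nothing. Search any remaining negatives with tblastn, and look between the expected neighbouring genes. Then assign the groups, and budget flasks once you know how many strains each really contains.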